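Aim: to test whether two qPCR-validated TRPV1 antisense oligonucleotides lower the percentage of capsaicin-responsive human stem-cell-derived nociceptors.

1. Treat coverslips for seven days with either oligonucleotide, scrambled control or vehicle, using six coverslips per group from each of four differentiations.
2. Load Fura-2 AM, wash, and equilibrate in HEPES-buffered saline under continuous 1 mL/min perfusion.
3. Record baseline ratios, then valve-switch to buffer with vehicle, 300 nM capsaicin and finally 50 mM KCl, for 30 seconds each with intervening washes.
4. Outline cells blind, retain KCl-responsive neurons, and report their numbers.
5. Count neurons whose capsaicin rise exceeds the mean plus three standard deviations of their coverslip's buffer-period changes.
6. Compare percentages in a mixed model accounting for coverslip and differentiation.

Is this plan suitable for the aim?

Since the outcome is a percentage, we should examine who enters the denominator and what counts as a response. KCl depolarises neurons and opens voltage-gated calcium channels without needing TRPV1, so successful knockdown should not remove cells from the denominator. Oligonucleotide toxicity could, but the scrambled and vehicle groups, together with the reported neuron counts, should expose substantial losses. Agreement between two antisense sequences would also make an off-target explanation less likely.

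Could capsaicin interfere with the later KCl response? A strong, prolonged exposure can leave calcium elevated, causing us to discard the best responders. Here we have a moderate concentration for only 30 seconds, followed by a wash, so that risk looks limited. Giving capsaicin once avoids desensitisation from repeated doses, and putting KCl last prevents its calcium load from desensitising TRPV1 beforehand.

For the numerator, we might worry that switching the flow stimulates mechanically sensitive cells, or that solvent and spontaneous activity produce false responses. Continuous perfusion and a matching valve switch to vehicle buffer capture those effects over the same duration, and each coverslip's threshold is built from them. A noisy coverslip could lose some weak responders, but clear capsaicin responses should generally stand well above that threshold. Fura-2 ratios also reduce differences caused by dye loading.

We should then ask whether lower RNA can become lower function. Seven days allows reasonable time for channel turnover, and 300 nM capsaicin is less likely to mask partial knockdown than a heavily saturating dose. Some neurons may respond more weakly yet still cross the threshold, but the stated aim concerns the percentage responding, so the endpoint fits. Stem-cell-derived nociceptors vary in TRPV1 expression, and having every group within each differentiation lets us see and account for that.

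I am fairly confident that none of these risks warrants a change, so we should go ahead as planned. A lower percentage with both oligonucleotides than with scrambled control would support reduced capsaicin responsiveness through TRPV1 knockdown.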